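A marker shown to be exclusive in one setting may label additional cells in another. The antibody CC1 identifies oligodendrocytes, which insulate nerve fibres. A day after mouse spinal cord injury, for unknown reasons, it can also label nearby neurons. Counts swell, and neuronal proteins are assigned to the wrong cells. Now consider a cardiac example.

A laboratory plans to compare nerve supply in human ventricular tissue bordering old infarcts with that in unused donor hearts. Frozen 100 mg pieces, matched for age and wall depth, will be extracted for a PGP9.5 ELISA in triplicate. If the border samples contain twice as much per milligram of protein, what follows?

Again one label is trusted in damaged tissue, where other cells may share it. With nerves in place of oligodendrocytes and muscle in place of neurons, a myocyte response would be read as excess innervation.

Only a doubling of total PGP9.5 follows, because human cardiomyocytes express it near recent infarcts and may still do so near old ones. And unlike CC1, it can't be presumed reliable in uninjured controls. In mice, myocytes supply roughly three quarters even in health, which disqualifies homogenates as a measure of nerves. The healthy human share is unknown.

Cryosection and post-fix a trial piece before extracting anything. If fibres are preserved, co-stain both groups for PGP9.5, troponin T and tyrosine hydroxylase, and compare the density of fibres lying outside myocytes.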